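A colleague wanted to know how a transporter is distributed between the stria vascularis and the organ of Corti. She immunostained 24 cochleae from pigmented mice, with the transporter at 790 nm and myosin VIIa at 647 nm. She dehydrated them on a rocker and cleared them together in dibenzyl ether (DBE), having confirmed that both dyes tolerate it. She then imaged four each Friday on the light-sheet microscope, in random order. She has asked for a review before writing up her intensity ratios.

At four cochleae each Friday, the last ones spent about six weeks in DBE. After one to two weeks in that solvent, the stria develops nonspecific fluorescence at 647 nm and especially at 790 nm. It keeps growing and can exceed real labelling, however stable the dyes are. Her later ratios are therefore probably inflated. Random order only distributes the error, and subtracting neighbouring background misses a signal local to the stria.

She should plot each region's intensity against days in DBE, channel by channel, and rely for now on first-week images. She should also inspect the organ of Corti, because rocking can rupture it. I recommend repeating the work as follows.

1. Keep incubations stationary, with only occasional inversion during dehydration.
2. Start just four cochleae each Tuesday. Stagger the staining, or leave the others dark at 4 °C in PBS with azide, a sensible but untested hold.
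3. Trim surplus bone and vessels. Embed in 1% low-melt agarose with the modiolus perpendicular to the optical path.
4. Give an hour each in 20, 40, 60, 80 and 100% ethanol, then fresh 100% overnight.
5. Use two parts dichloromethane to one part ethanol for three hours, pure dichloromethane twice for 15 minutes, and DBE for about a day.
6. Image within a week of entering DBE. This is the change that matters most.

If she must clear everything together, she should move samples straight from ethanol into ethyl cinnamate, at least overnight, and store them dark at room temperature. Signal and background then hold for several weeks, although six would need checking. More pigment remains, so she must first confirm that the transporter is detectable.

These time limits rest on qualitative observations in one pigmented strain. Controls without primary antibody should follow the same schedule, and any rise in their strial signal sets her own limit.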